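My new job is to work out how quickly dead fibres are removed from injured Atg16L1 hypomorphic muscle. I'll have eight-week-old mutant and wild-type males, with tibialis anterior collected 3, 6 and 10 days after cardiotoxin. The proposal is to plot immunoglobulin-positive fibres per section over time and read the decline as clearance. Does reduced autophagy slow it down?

My curve only measures clearance if the starting fibres are dead. In these mutants, unlike wild-types, most fibres outside the day-3 lesion hold immunoglobulin, though that "most" is a visual impression. Their dystrophin is displaced too, so it won't help me sort them. By day 6, the region is immunoglobulin-free with dystrophin back at the edges, so they probably live. I could mistake their recovery for rapid clearance.

I'll go through whole sections and log positive fibres separately whenever size and shape are normal, nuclei are peripheral and infiltrate is absent. At day 6, I'll look for full-sized fibres with peripheral nuclei in that location, remembering that these are different mice. I also need uninjured mutants, since small, centrally nucleated fibres can predate injury. Any surplus gets an embryonic myosin stain.

Why would a living fibre hold immunoglobulin? I don't know. A fragile membrane, sluggish resealing and slower degradation are all just candidates.

I'll build the curve from damaged fibres in the infiltrated lesion, and include the others only if their region proves to have been replaced.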